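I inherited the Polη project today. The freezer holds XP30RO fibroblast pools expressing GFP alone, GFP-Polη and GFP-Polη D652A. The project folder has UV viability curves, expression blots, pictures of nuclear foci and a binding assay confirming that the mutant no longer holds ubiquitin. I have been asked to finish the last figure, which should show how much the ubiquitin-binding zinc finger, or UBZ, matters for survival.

The natural first move is to repeat the curves and label the gap between wild type and D652A as the UBZ's contribution. But that assumes a mutated domain is equivalent to an absent one. UBZ point mutants can build up poorly on chromatin and rescue much less than a nuclear-targeted protein with the domain cut away. Nothing in this folder rules that out.

My priority is therefore to clone residues 1–511, restoring nuclear import with a localization signal at the C terminus. The cut also costs the PCNA-binding box PIP2, so I need a full-length PIP2 mutant as its reference. I expect that reference to rescue nearly fully.

Good rescue by the fragment wouldn't prove the UBZ useless, since PIP1 and PIP3 might compensate. I'll replace their conserved hydrophobic residues with alanines in both the fragment and the PIP2 mutant. With all three boxes out of action in each, worse survival with the fragment would point to a real UBZ role.

The foci pictures can't tell me what is on chromatin, given that PIP2 mutants get there without making foci. For each pool, with and without UV, I'll do a gentle detergent extraction and treat the pellet with micrococcal nuclease. Then I'll blot total, soluble, chromatin and insoluble material.

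Once the stable pools match in expression, I'll fit the dose that leaves 37% survival. Each construct's lost rescue is its shortfall from wild type divided by the vector's shortfall from wild type.

If D652A is low on chromatin and trails the fragment, I can't blame that extra deficit on ubiquitin binding, which both have lost. The figure will then rest on the fragment versus the PIP2 mutant. If they agree and load normally, I can trust D652A more. The legend must say that the fragment also loses RAD18, REV1 and regulatory contacts, and I won't claim a mechanism for any discrepancy.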